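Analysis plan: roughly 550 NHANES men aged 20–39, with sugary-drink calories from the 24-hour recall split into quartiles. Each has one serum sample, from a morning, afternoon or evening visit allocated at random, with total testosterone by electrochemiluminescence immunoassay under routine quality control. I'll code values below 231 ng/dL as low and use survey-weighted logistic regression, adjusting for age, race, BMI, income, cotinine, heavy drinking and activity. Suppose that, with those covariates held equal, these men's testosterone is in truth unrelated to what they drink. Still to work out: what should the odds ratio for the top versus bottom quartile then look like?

Let's follow the testosterone. It peaks in the morning and falls through the day, so an evening visit pushes some men below 231 ng/dL. To bias our comparison, though, heavy consumers would need to be concentrated in later sessions. Random allocation prevents that apart from chance, and assay error should likewise be unrelated to intake.

We might also wonder about a drink just before the visit, since a large glucose load can lower testosterone for a couple of hours. But the recall describes the previous day, and morning participants are generally asked to fast. Only a subset would be both recently exposed and close to the cutoff, and any appreciable effect would contradict our supposition that testosterone is unrelated to drinking. Once the blood is drawn, total testosterone is stable under routine handling.

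So we should expect an adjusted odds ratio near 1, with a 95% confidence interval that includes 1 about 95% of the time. If roughly a tenth of the men are low, we have about 55 events, giving a rough interval of 0.4 to 2.5, perhaps wider with survey weighting. An estimate of 0.7 or 1.5 would therefore be unremarkable.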